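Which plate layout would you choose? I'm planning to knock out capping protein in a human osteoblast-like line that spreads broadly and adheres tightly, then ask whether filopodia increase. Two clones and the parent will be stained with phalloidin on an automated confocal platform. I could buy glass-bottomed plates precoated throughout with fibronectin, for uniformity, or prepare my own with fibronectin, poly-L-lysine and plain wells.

Best answer: Uniformity here means giving every cell the same strong outside influence on its shape. If that influence opposes the change you're looking for, all the wells can agree beautifully and still miss it.

The influence in your case is adhesion. Capping protein knockout mouse fibroblasts sprout many filopodia on plain glass or poly-L-lysine, but fibronectin masks this, and they pile up stress fibers and focal adhesions instead. The suggested reason is that strong spreading stretches the membrane too tight for filopodia to push out. I can't say that your line will follow suit, since knockout melanoma cells make filopodia freely on laminin. Still, tightly adherent cells are plausible candidates for a false negative.

Prepare the mixed plates, so that you test a range of adhesiveness before drawing a conclusion. Give each surface its own parental wells and both clones, sparsely seeded. Keep serum constant and fix soon after attachment and parental spreading are complete, because deposited matrix can make glass stickier. Masking should appear as a knockout excess in the plain and poly-L-lysine wells that shrinks on fibronectin. If you see that, use time-lapse imaging to exclude retraction fibers, and report each result with its substrate.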